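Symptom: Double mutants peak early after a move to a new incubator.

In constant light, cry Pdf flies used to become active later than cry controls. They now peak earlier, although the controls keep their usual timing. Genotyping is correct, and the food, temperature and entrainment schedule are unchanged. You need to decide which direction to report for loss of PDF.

Compare both genotypes at roughly 30, 300 and 1,000 lux, measured at the tubes, using about 30 flies per group. Brightness can reverse the apparent shift in flies lacking CRY and PDF while barely affecting cry controls, so both observations may be right. Rerunning at one setting cannot settle this.

Take fitted cosine peaks on day two, before mutant rhythms fade. From circular means, calculate ((mutant − control + 12) mod 24) − 12 at each level. Repeat the series. Report a general direction only if the sign holds throughout, and otherwise state each result with its intensity.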